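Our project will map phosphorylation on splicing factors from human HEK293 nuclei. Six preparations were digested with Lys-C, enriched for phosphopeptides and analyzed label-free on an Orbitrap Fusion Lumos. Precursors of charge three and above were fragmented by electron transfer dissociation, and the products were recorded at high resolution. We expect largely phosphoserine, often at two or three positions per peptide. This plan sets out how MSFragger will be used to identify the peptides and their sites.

The search settings depend on whether phosphate survives fragmentation. Under HCD at about NCE 35 or higher, serine and threonine lose most of theirs, and replacing variable phosphorylation entirely with labile mass offsets gives the most matches. Our spectra, however, come from electron transfer dissociation, which cleaves the backbone while largely preserving modifications. Fragments bearing intact phosphate will be good evidence for both sequence and position, so we will run a conventional search.

Phosphate will be a variable modification of 79.96633 on S, T and Y, with at most three per peptide. We will score c and z ions, specify Lys-C cleavage and search the human proteome with decoys. Labile mode will remain off, and no phosphate offsets or fragment remainders will be entered.

Matches will pass through Percolator and be accepted at 1% FDR. Sites will be scored in PTMProphet with phosphate treated as retained. We will report spectra, distinct phosphopeptides and confidently placed sites, and review key assignments for fragments that distinguish neighboring serines.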